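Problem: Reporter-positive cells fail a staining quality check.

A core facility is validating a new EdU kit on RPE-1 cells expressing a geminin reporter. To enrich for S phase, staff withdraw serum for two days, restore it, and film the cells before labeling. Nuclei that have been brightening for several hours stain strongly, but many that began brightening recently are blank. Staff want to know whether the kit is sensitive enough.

Possible cause: The check assumes that every brightening nucleus is replicating. Reporter onset indicates APC/C-Cdh1 inactivation, which can precede detectable synthesis after starvation. The lag is around an hour in MCF10A cells, but that estimate is lightly supported and needs remeasuring in RPE-1.

Remedy: Film cycling and released wells together, label with an established EdU kit for 10–15 minutes, and fix immediately. Locate every onset with the same detector and match nuclei to traces. Sort cells into 20–30 minute bins by time since onset, preferably with over 50 per bin. For each condition, record the delay at which median EdU rises and remains above the reporter-low G1 level. Confirm it in a repeat experiment.

Evaluate the new kit in matched wells, counting cells as expected positives only when they are comfortably past that delay and not yet near the end of S phase.

Interpretation: A lag confined to released cells and shared by both kits points to the cells' history. If cycling cells also lag substantially, examine the staining and the onset detector.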